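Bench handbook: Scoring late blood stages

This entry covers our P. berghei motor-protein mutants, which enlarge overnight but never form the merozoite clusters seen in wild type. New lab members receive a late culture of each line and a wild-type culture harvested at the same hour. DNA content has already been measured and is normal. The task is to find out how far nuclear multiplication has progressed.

Counting fluorescent spots as nuclei is customary, but it can overstate division, because an undivided nucleus may contain several segregated chromosome sets.

1. Tally Giemsa nuclei and Hoechst foci separately, since they can diverge about twofold when the last division fails.
2. Check segmented wild type, where disagreement signals faulty scoring.
3. For each stain, compare the fraction exceeding ten with wild type. A steep fall mainly by Giemsa suggests that chromosomes separated but the final division failed.
4. Confirm by imaging the envelope, because this reading is little tested and Giemsa can undercount packed nuclei.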